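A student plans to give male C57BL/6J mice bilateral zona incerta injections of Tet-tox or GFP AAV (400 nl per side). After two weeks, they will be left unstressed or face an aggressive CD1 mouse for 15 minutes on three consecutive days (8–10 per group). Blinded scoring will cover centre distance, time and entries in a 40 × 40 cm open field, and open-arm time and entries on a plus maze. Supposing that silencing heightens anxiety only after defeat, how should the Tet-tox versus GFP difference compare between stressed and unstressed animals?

I start with what these tests rely on. They were developed with rodents that move normally and explore voluntarily, so that avoiding exposed places reflects anxiety. Do these mice qualify? The zona incerta influences locomotion, and defeat can cause immobility or injury, so reduced movement could lower centre distance and entries without greater anxiety.

To mislead here, though, the impairment would have to be substantial and disproportionately affect mice that were both silenced and defeated. A similar slowing from either treatment would largely drop out of the comparison. Time in exposed areas also depends less on speed than distance does, unless mice barely move. I see no particular reason to expect that degree of impairment, and total distance and closed-arm entries from the same recordings would reveal it.

I also wonder whether defeat could push GFP mice so close to zero open-arm time that silencing has nothing left to reduce. That would require near-complete avoidance. Three sessions are a fairly short regimen, so I expect some exploration to remain, with the open field providing a second readout.

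So I expect the Tet-tox versus GFP difference to be near zero in unstressed mice and clearly larger after defeat, with Tet-tox mice showing less centre distance, time and entries, and less open-arm time and fewer open-arm entries. The student should test this as a virus-by-stress interaction, with Tet-tox minus GFP becoming more negative after defeat.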